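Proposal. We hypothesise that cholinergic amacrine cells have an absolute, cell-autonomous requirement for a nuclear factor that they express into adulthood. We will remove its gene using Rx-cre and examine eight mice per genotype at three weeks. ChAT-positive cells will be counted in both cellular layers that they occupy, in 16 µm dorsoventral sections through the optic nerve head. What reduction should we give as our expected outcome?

Review. Your prediction depends on how much of the sampled population the manipulation actually reaches. Any cells left unaffected will pull the result towards normal. Even a transgene present throughout a graft can fall short: transplanted human neurons sometimes silence their fluorescent label, possibly making the graft seem less mature than it is.

In your design, progenitors that keep the gene will go on supplying cholinergic cells. Even if your hypothesis is correct, expect a fractional loss only about equal to the fraction recombined. Readers could mistake the remainder for evidence of redundancy.

The section plane matters because Rx-cre deletion can be complete nasally and mosaic in the dorsal and ventral tissue you propose to count. Support for this pattern is qualitative, so first stain oriented wholemounts for the factor. Mark eyes before enucleation and record left or right. If the pattern holds, switch to nasotemporal sections and predict near-total loss in nasal fields, reported separately against position-matched controls. Add a co-stain for the factor, which surviving cholinergic cells should retain if you are right.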